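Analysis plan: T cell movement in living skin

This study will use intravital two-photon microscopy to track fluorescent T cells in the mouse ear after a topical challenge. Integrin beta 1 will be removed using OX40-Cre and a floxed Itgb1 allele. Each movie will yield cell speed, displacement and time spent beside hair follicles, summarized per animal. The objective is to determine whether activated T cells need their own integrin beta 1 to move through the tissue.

The primary comparison will use Cre-negative recipients of purified, labeled, Cre-positive T cells that are either Itgb1 flox/flox or wild-type. Per-animal mean speed will be compared by donor genotype.

Intact mutants will not support claims about T cell autonomy, because OX40-Cre also recombines extensively in normal epidermis and follicles. Tracking only T cells does not remove this problem, since the tissue they crawl through may itself be altered. Unless sorted keratinocytes show an unrecombined allele, movies from intact mutants will be reported as showing combined keratinocyte and T cell deletion.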